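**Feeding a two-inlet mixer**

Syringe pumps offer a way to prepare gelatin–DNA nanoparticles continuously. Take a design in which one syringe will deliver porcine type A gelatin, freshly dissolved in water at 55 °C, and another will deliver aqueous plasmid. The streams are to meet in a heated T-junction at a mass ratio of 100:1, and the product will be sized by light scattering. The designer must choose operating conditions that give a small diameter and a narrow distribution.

Holding the whole apparatus at the dissolving temperature is convenient, but the temperature at which gelatin meets DNA affects the product. In batch mixing of these materials at 100:1 in water, 55 °C yields particles over twice the size of those formed at 37 °C or room temperature, with a much broader distribution. Assume the same for a flow mixer. Reserve 55 °C for dissolving the powder and for any stabilizing cycles after assembly. Cool the gelatin before loading it, and set both syringes and the junction to 37 °C.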